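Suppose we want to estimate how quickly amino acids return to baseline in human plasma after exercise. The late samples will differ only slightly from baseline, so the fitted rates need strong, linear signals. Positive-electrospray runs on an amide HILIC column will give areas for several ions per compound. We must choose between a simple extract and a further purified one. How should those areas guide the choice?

Begin with what makes a peak. As a rough model, an ion's area is

A = k × c × r × e × f,

where k is an instrument constant, c is plasma concentration, r is the fraction recovered, e is ionization efficiency, and f is the share appearing as that ion. For one plasma prepared two ways, k and c cancel:

A(cleaned) / A(simple) = (r ratio) × (e ratio) × (f ratio).

The obvious test, expecting desalting to shrink sodium adducts, considers only f. But sodium's elution band also depresses e, nearly to zero at its worst, and removing sodium relieves this. An adduct can therefore grow even while its share falls.

In this system, cation-exchange cleanup does enlarge [M+2Na−H]⁺ for most amino acids eluting after sodium, while the sodium cluster drops more than tenfold. The gain in e probably explains it, although r may also improve through better redissolution. Salt removal must therefore be read from the cluster, and benefit from each absolute area. An adduct-to-protonated ratio cancels r and e, hiding the gain you need.

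The procedure follows from this.

1. Precipitate 100 µL of pooled plasma with 300 µL of cold acetonitrile and centrifuge. Prepare a second aliquot as the simple extract.
2. Apply the first supernatant to a 30 mg Oasis MCX cartridge conditioned with methanol and water, retaining the flow-through.
3. Elute with 500 µL of methanol, then 500 µL of 1:1 methanol:water, both containing 0.0125% ammonium hydroxide.
4. Dry the three fractions together, and dry the simple extract separately. Reconstitute each in 100 µL of 90% acetonitrile. Include a blank for cartridge plasticizers.
5. Calculate the area ratio for sodium formate at m/z 226.95, then for each target's [M+H]⁺ and [M+2Na−H]⁺.
6. Require five of eight spiked levels within ±15% of nominal, since a saturating adduct would distort the fitted rate.

Fit the time courses from cleaned extracts, using ions that gain and respond linearly, and take targets that drop, as arginine can, from simple extracts.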